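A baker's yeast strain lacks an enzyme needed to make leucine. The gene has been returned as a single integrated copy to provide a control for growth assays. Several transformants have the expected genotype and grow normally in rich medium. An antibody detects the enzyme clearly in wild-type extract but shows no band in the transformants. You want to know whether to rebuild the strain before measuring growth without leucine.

Test growth before rebuilding. Many enzymes are made in excess of what growth requires, so an amount too small to see may still be sufficient. The wild-type band proves only that the antibody detects the wild-type amount. Discarding every blank lane could mean discarding working controls.

1. Judge eligibility by genotype. Reject clones with wrong integration, a mutated insert, a remaining native gene or poor growth in rich medium. Retain the rest regardless of band strength.
2. Characterize expression. Take long exposures with the deletion strain alongside to identify background bands. Dilute wild-type extract into deletion extract to find where the signal disappears, and report blank lanes as below that limit. Remember that expression may differ between the blotting culture and the assay medium.
3. Pick two or three eligible clones before seeing any growth curves, and report them all.
4. Wash the cells and start them in leucine-free medium at similar densities, together with wild type and the deletion strain. Run at least three independent experiments and normalize each curve to its first reading.
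5. At a time chosen beforehand, while wild type is still growing, use fold changes to calculate (complement − mutant)/(wild type − mutant). Zero indicates no recovery and one indicates complete recovery. Take uncertainty from the spread between experiments.
6. Accept clones that reliably outgrow the mutant and come close to wild type. If they fail, check the medium and look for a second defect, such as another nutritional requirement, before attributing failure to low expression.

How little protein suffices varies by gene and is unknown for this one, so rescue is plausible but must be measured. Normal growth also does not demonstrate normal enzyme activity. Assay that directly if your conclusion depends on it.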